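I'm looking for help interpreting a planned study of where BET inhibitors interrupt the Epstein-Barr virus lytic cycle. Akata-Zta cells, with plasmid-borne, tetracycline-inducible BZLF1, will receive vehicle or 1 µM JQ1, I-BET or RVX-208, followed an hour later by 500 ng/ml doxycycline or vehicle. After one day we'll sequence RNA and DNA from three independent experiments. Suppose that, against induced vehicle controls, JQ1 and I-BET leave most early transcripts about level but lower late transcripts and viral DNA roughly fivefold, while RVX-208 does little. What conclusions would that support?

The obvious reading is that, once BZLF1 is supplied, JQ1 and I-BET allow early gene expression but impede lytic viral DNA replication. Because most late transcription depends on that replication, the similar falls in DNA and late RNA fit a single block.

What could undo this is suppression of the inducible BZLF1 construct itself, since these drugs act on transcription. Poor induction would also lower viral DNA and late transcripts. However, BZLF1 drives the early genes, so a shortfall large enough to cut replication fivefold should broadly lower early transcripts as well. Yours would be about level with the induced vehicle controls, showing that functional BZLF1 was made in adequate amounts. That also argues against a general transcriptional shutdown.

The weak effect of RVX-208 is compatible with this picture. It prefers the second BET bromodomain, whereas JQ1 and I-BET bind both, so the contrast hints at a role for the first. It is also less potent, so equal doses cannot establish that assignment.

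The straightforward reading therefore holds. The results would support a BET inhibitor-sensitive step downstream of BZLF1 and most early transcription, at or just before viral DNA replication, with agreement between two inhibitors favouring an on-target effect. Reduced late expression is the expected consequence and needs no separate block to explain it.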